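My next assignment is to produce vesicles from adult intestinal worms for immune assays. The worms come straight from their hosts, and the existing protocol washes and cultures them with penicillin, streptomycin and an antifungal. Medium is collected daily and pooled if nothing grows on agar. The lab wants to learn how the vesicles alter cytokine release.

I must add ciprofloxacin, at 10 µg/mL in every wash and 5 µg/mL at every medium change. Gut worms can carry mycoplasma that withstands our present drugs, follows vesicles through purification and stimulates immune cells itself. Neither agar nor an endotoxin reading would warn me, so each day's collection also gets a mycoplasma PCR. Only those passing both PCR and plating will enter the pool.

Support for these doses is narrow. For our species, I will first check mycoplasma, movement and vesicle activity with and without the drug.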